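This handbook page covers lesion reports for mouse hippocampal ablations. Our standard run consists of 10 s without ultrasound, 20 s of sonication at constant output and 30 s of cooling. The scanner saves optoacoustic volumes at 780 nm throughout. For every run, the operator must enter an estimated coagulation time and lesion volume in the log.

A quick outline of the strongest enhancement can leave out the lesion core. Coagulating brain can lose signal during heating, probably because added scattering keeps light out.

1. Calculate (signal − baseline median)/baseline median, so that differently lit voxels are comparable.
2. Exclude voxels that drop immediately, since these probably reflect limited-view artifacts. Retain those that climb first.
3. Pool voxels into 0.4 mm ellipsoidal shells around the focus to reduce noise, matching its length-to-width ratio h.
4. Log the innermost shell's downward turn as probable onset, because steady heating alone should give a rise or plateau.
5. Fit A(1 − exp(−t/τ)) without the cooling frames, which decline even in healthy tissue.
6. Mark shells with an interrupted rise and R² < 0.95. Require a rise above noise, because flat traces fit badly too.
7. Enter (4/3)πhr³ for both radii of the outermost marked shell, since the boundary is only coarsely located.
8. Verify flat control regions and calibrate the cutoff histologically, because this pattern has not held in every laboratory.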